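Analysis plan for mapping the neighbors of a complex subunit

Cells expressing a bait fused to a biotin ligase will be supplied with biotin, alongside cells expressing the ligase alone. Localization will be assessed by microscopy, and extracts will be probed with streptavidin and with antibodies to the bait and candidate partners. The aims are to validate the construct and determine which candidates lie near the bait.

We will not rank distance by intensity, because a protein's capacity to accept biotin can outweigh its proximity, even for the bait. A correctly localized fusion that labels others above background will pass regardless of self-labeling.

Each expected partner that is present but faint will become a bait itself. Strong, specific labeling in either direction will support proximity. A partner that labels the original bait well, but itself and its endogenous copy weakly, will be classed as a probable poor substrate. Good self-labeling will prompt review of tag position and abundance. Two negatives will be reported as inconclusive.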